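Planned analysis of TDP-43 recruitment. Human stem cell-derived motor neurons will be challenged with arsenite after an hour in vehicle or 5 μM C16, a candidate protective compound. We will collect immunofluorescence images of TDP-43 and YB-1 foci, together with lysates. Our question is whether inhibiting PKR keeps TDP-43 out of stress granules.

Granules can vanish despite undiminished eIF2α phosphorylation after this C16 exposure, so the stressor's usual kinase is an unreliable guide. Suppression accompanies an outflow of nuclear HuR and TIA-1, as it does with actomycin-independent transcription blockade by actinomycin D.

We will therefore stain HuR in stressed and unstressed neurons from both groups, divide each neuron's mean nuclear intensity by its mean cytoplasmic intensity, and measure phospho-eIF2α. If C16 lowers the ratio and phosphorylation persists, missing foci will not be credited to PKR without genetic confirmation. This correlation comes from one kidney line and needs checking in neurons.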